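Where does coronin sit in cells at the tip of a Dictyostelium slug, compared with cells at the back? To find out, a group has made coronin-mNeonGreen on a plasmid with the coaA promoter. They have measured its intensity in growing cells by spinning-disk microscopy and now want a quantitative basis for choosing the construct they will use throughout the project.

In Dictyostelium, mNeonGreen that terminates a protein can shine during growth and lose most of its fluorescence in slugs. Ranking constructs by growing-cell brightness therefore misses what matters.

Write background-subtracted intensity as I = k × E × S, where k covers optics and intrinsic brightness, E is expression, and S is the share remaining fluorescent. With unchanged settings, k cancels in the ratio:

R = median slug I / median growing-cell I.

R still includes developmental changes in E. An Achilles fusion with the same vector and promoter should roughly share those changes, so R / R(Achilles) approximately isolates the relative change in S. A value well below one implicates the fluorophore or its placement.

The group should build mNeonGreen-linker-coronin and coronin-Achilles, then obtain R for all three constructs, sampling tips and backs of about ten unmixed slugs apiece. They should adopt the reversed fusion if it stays bright and matches independent staining, and Achilles if the tag must follow coronin. This check matters because findings across labs are inconsistent, and reversal is proven only with Lifeact.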